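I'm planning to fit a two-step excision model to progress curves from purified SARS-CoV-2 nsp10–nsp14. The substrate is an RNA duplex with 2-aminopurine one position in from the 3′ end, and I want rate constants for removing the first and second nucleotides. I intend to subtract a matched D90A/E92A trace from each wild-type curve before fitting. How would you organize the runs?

Test that mutant before subtracting it. With nsp10, at least one preparation lags and then slowly rises on this reporter, so subtraction could distort both constants. Labs disagree, with others detecting nothing by FRET or gels.

At matched concentrations, run a no-enzyme blank, each separately purified subunit, and both complexes, reading well beyond the wild-type plateau. A single subunit rising like the mutant mixture suggests contamination, so repurify it. A rise requiring both could be mutant catalysis or wild-type carryover, so repeat with fresh protein from equipment never used for wild type. Fit your model to blank-subtracted curves.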